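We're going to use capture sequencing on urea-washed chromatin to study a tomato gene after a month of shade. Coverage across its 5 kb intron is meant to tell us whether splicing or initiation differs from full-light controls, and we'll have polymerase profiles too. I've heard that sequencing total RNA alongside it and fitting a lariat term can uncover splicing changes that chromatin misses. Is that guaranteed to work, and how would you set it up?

No. It guards against mistaking a flat chromatin ratio for an initiation-only response, but the fitted splicing change is uncertain by roughly a third to a half, so a small effect may stay unresolved.

Capture both RNA fractions from one harvest, plus genomic DNA to calibrate coverage. Look at full-light total RNA first. Coverage that drops along the intron implies that lariat degradation is quicker than elongation. Provided shade changes neither speed, a shade/light total RNA ratio climbing toward the 3' end then signifies slower splicing. Level or increasing coverage means the nascent and lariat gradients could cancel.

Bin the reads and jointly fit both ratios with S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. The terms are position x, length L, initiation F, elongation v, splicing ks, lariat degradation kd and lariat fraction f. Constrain v with your polymerase data, fix f at 1 for total RNA, and share chromatin f between conditions. Try chromatin f at zero, then free, then with kd varying.

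Finally, multiply each condition's spliced/unspliced ratio by its measured mRNA decay rate. Call a splicing change when this estimate and all three fits move in the same direction.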